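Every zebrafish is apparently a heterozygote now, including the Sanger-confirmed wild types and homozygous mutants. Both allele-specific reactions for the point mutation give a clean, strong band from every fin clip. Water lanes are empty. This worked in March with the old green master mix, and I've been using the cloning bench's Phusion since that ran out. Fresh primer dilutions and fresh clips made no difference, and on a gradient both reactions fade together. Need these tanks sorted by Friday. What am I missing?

Phusion is almost certainly erasing your allele discrimination. Your primers depend on a 3' mismatch that Taq struggles to extend, but Phusion proofreads, so it removes that base and amplifies either allele. Changing the annealing temperature won't fix that.

Borrow or buy plain Taq, ideally the same green mix, and return to your March program. Avoid high-fidelity and long-range blends, which contain a proofreader. Today, run your confirmed wild type, homozygous mutant, a heterozygote (or a 1:1 mix of the two DNAs) and water. If each homozygote amplifies only in its own reaction, go straight on with your existing fin preps. If both bands persist, suspect contaminated preps or primer stocks, and run a blank taken through the lysis step.

As a fallback for Friday, use Phusion with your flanking Sanger primers and send the products for sequencing, or digest them if the mutation changes a restriction site. Allele-specific primers with 3' phosphorothioate bonds can also work with Phusion, but ordering and validating them would eat up your week.

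Keep the clipped fish individually identifiable until the controls read correctly, and retest any that were called heterozygous since the green mix ran out.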